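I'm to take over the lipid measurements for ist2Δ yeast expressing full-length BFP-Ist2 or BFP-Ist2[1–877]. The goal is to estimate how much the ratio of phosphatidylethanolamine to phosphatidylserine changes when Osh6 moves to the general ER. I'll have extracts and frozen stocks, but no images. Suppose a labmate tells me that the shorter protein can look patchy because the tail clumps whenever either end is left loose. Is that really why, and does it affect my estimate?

That explanation is only a possibility. The mislocalization does come from losing C-terminal membrane attachment, and an unrelated lipid anchor corrects it. But nobody has shown that the tail aggregates unless both ends are held, and the trouble could be peculiar to these constructs.

Whatever the mechanism, my estimate depends on it being a relocation experiment. If the protein is sitting in clumps, a changed lipid ratio could reflect loss of working Ist2. Since labs disagree on how this truncation behaves, I need to look at ours.

I'll revive the stocks and image several transformants beside full-length Ist2, with an ER marker. I want even ER fluorescence that includes the nuclear ring, followed by evidence that the protein is intact and recruits Osh6. If it is clumped, dim or misplaced, I'll try a new tag or cut point and repeat the imaging, as neither change has been tested. I'll calculate the effect of relocation only from extracts of a strain that passes.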